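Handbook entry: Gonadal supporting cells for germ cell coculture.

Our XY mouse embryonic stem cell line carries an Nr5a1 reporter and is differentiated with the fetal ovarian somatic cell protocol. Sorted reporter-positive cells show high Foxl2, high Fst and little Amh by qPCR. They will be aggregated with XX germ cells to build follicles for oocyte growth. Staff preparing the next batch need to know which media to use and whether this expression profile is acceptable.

Use the standard protocol. Its tendency to feminize XY cells is a problem when Sertoli-like cells are wanted, and that goal calls for 20 μM IWR1 from day 4. These batches are for follicles, so the ovarian profile is correct.

1. Induce epiblast-like cells for 42 hours to prepare them for differentiation, then use supplemented Glasgow's medium with KnockOut Serum Replacement.
2. Aggregate on day 0 with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. The CHIR99021 drives later Nr5a1 induction.
3. Switch on day 2 to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF to continue toward gonadal fate.
4. Feed on day 4 with 20 ng/mL BMP4 and 2 ng/mL FGF9. Add no WNT inhibitor, since it would divert cells from the fate you need.
5. Sort Nr5a1-positive cells at the usual time and accept batches with high Foxl2 and little Amh. Confirm follicle formation in the coculture, because markers alone do not prove function.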